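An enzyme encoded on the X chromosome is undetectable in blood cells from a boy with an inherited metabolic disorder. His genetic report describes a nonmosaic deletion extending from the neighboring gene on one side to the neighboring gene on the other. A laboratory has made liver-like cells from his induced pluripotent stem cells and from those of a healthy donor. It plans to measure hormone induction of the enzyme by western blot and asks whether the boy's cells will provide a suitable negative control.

**1. Start by reading exactly what the mutation removes. Could these cells still encode the enzyme?**

They could not. The deletion spans the whole gene on the boy's only X chromosome, so no coding sequence remains. His cells are a suitable negative control, and their lanes should lack the enzyme with or without hormone.

**2. Why does moving from blood to liver-like cells leave that prediction unchanged?**

A change of cell type matters when an allele keeps the means to make protein. For example, a substitution just beyond the first two bases of an intron can weaken splicing while sparing every exon. Correctly spliced or in-frame products may then appear in cells other than those first reported as blank. With such a variant, the laboratory should expect residual enzyme until it has checked its own cells alongside a validated deletion. Here the patient's allele is itself a complete deletion. Neither differentiation nor hormone treatment can bring the gene back, so the ordinary design is sufficient.

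**3. What are the steps from culture to interpretation?**

Confirm the identity of both lines and check that they have differentiated comparably. Treat each with vehicle or hormone, then lyse the cells in denaturing buffer. Run equal amounts of the four samples on one gel, transfer them, and stain the membrane to confirm that the patient lanes contain protein. Probe with an antibody against total enzyme and take an unsaturated image.

Identify the enzyme as the band of the expected size that is present in the donor's cells and absent from the boy's. Divide each donor band by its loading signal, then divide the hormone value by the vehicle value to obtain the fold induction. Repeat with independent cultures. If a band also appears in the patient lanes, exclude sample mixing and then treat it as cross-reactivity, because those cells cannot make the enzyme.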